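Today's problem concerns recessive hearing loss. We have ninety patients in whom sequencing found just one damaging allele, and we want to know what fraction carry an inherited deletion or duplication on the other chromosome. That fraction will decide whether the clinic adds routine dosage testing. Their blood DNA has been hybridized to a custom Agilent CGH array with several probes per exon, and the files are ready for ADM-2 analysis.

The customary move is to count only calls passing a strict threshold, such as 8, but that biases our fraction downward. Scores reward length as well as amplitude, so perhaps half the real variants disappear, mainly short ones, while extended baseline ripples remain. The clinic could reject a useful test.

Build the numerator differently. Call at 6, with centralization and GC correction enabled and Fuzzy Zero disabled. Take everything spanning two probes or more whose absolute mean log2 ratio exceeds 0.3. Now comes the decisive question: do at least a third of the probes reach +0.5 for a gain or −0.8 for a loss? In a three-probe call, insist on two. A whole copy gained or lost can move probes that far, but a ripple rarely does.

Next, have two readers examine all profiles, especially each patient's affected gene, and count only independently confirmed variants on the other allele. The cutoffs rest on limited evidence, so check them with known single-exon changes. Finally, replicate some samples, because single runs miss calls and your fraction may still be low.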